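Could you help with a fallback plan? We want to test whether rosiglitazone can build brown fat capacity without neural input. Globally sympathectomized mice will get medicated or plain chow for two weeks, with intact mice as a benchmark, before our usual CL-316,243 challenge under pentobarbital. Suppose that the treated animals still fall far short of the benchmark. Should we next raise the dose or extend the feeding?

Before choosing, ask what else your model has lost. Taking out one function often damages others, and then a low signal cannot be assigned to the one you meant to remove. Zymomonas bacteria missing the catalytic part of ATP synthase look like an ideal blank for that enzyme, but their other ATP production is weak too, and nobody knows why.

Your mice lack sympathetic support for the circulation as well as for fat. With pentobarbital depressing the heart and lungs, oxygen delivery probably caps their response. Even normal brown fat can look severely deficient this way, so you might discard a treatment that works.

Keep the regimen and repeat the challenge awake. Give each mouse 90 minutes alone in a 33 °C chamber, inject saline to see what handling does, and wait for a settled baseline before giving 1 mg/kg CL. Record for three hours. Follow up any shortfall by measuring oxygen use in fresh brown fat suspensions before and after 1.25 µM CL, along with depot mass and UCP1.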